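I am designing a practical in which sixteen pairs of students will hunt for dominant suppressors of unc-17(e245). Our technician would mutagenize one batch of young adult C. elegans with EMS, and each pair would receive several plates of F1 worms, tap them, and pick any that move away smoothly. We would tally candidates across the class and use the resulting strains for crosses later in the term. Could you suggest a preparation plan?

Have your technician mutagenize synchronized L1 to L3 larvae in place of the adults. Suppressed F1s from larval treatment nearly always pass on the trait. With young adults, most of the fertile worms your students proudly pick would leave them nothing to cross.

Start a few days earlier than you intended. Bleach a gravid culture, hold the eggs in M9 overnight to hatch, and feed the larvae to L2 or L3. The technician should then treat them with 0.05 M EMS for 4 hours, wash them, and distribute them among the class plates while they are still immature. Because mutant siblings often turn up together, the class tally should allow one independent line per plate.

In the first session, have students move each candidate to a separate plate. Add a second session for scoring the F2, where they should usually see about three-quarters smooth movers and occasionally a whole brood of them. Have them discard broods with none and save the rest for their crosses.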